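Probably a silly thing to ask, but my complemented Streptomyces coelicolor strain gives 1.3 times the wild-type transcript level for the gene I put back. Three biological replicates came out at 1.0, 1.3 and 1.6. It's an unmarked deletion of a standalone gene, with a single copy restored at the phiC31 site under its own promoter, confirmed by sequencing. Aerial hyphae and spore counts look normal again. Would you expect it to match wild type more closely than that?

No, that is as close as I would expect. Values of 1.0, 1.3 and 1.6 are within ordinary scatter for transcript measurements in Streptomyces, where cultures rarely develop in perfect step. If this is RT-qPCR, 1.3-fold is only about 0.4 of a cycle. Your three replicates do not establish a difference from wild type, and even a real increase of that size would be unsurprising for a gene moved to the phiC31 site.

A sequenced single copy under its own promoter, with aerial hyphae and spore counts restored, is convincing complementation. Report the expression as comparable to wild type (1.3 ± 0.3-fold, mean ± SD, n = 3), show the individual points, and carry on with the write-up.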